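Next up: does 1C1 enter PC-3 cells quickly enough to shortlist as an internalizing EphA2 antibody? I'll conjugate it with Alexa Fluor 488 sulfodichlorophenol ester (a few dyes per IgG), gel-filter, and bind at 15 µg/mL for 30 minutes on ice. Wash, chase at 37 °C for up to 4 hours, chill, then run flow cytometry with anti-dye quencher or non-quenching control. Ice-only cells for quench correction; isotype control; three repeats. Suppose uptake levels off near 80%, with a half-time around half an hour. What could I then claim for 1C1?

Let's start with what the cytometer sees, which is dye associated with each cell. Adding quencher silences the dye that an antibody can reach from outside, and the ice-only cells tell us how much surface signal escapes quenching. Alexa Fluor 488 stays bright at endosomal pH, so the corrected, protected signal is a good measure of entry. If 1C1 never entered, warmed cells would remain as quenchable as ice-only cells, and corrected uptake would sit near zero.

Could something else produce 80%? Gel filtration removes free dye, washing leaves little antibody for fluid uptake, and the isotype reports nonspecific binding. Surface clustering would have to hide most of the dye from the quencher, which is unlikely. Antibody falling off could inflate the internal fraction by shrinking the total, but it couldn't create protected fluorescence. Our unquenched samples show this directly: we should see protected signal rising while the total stays reasonably steady over the first hour. Later degradation and dye loss would affect the plateau more than that early rise.

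Could the label itself drive uptake? Heavy labelling can alter charge, binding or aggregation, but we have only a few small, hydrophilic dyes on a 150 kDa IgG. To reverse the decision, they would have to turn an antibody that takes many hours into one that takes half an hour. A modest rate shift is conceivable, but that transformation is implausible, especially with a quiet, similarly labelled isotype. Rapid entry also fits EphA2, which internalizes when engaged by agonists.

We could claim that 1C1 internalizes rapidly and extensively in PC-3 cells, with about 80% of the cell-associated label inside at plateau and a half-time near 30 minutes after prebinding at 15 µg/mL. That is enough to shortlist it. Lysosomal delivery and payload release would be separate questions.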